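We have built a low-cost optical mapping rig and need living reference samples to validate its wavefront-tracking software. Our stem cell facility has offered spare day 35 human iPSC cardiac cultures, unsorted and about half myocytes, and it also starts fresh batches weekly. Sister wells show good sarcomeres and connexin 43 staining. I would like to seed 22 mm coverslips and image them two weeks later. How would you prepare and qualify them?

Ask for a younger batch. Unsorted cultures taken apart after around day 20 tend to reassemble as weakly connected patches, and you could mistake their irregular waves for tracking errors. Good staining does not establish that they will conduct uniformly.

1. Obtain cultures that are beating in a coordinated way, and seed them on days 12-18. This timing matters most.
2. Release them with about 5 minutes of TrypLE at 37°C. Plate on Matrigel in RPMI/B27 plus 10 µM Y-27632.
3. Wait 10 days or more. If you want older samples, age them on those coverslips.
4. On an established rig, confirm intact wavefronts and 1:1 capture at both 60 and 100 bpm.
5. At 100 bpm, take calcium traces from two equal regions at least 10 mm apart along the wave's path. Align their first peaks and calculate the correlation. Use 0.8 as a provisional minimum, calibrated against undissociated cultures because noise also lowers it.

Support for the age limit is narrow, so try seeding your line on days 14, 18 and 24 and imaging at a single age.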